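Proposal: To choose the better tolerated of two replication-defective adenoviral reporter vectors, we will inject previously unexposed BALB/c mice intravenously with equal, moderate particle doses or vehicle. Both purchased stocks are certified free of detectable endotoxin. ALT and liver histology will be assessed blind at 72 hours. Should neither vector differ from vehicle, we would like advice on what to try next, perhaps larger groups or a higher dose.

Review: Many readers would first question whether endotoxin could confound the comparison, but the certificates cover that.

I am more concerned that both fallbacks keep the same lone observation time. A negative result can mean that an effect was too small, or that it was over before anyone looked. Adding animals or material addresses only the first possibility.

With the related Δ24 oncolytic viruses, enzymes can rise by 12 hours and settle by 48–72. That rise tracks the death of Kupffer cells, the liver's macrophages, and is probably caused by incoming capsids. Their numbers can rebound by day three, so histology may offer false comfort too. Your vectors cannot replicate, but they still deliver capsids, and I suspect that you could miss a real difference in the same way. A higher dose might then introduce late injury, which is linked to viral gene expression, and rank the vectors under conditions you never meant to use.

The next thing to vary is therefore the sampling time. Results with Δ24 viruses differ among laboratories and may not transfer to your backbone, so check at the present dose, sampling against vehicle at 6, 12, 24, 48 and 72 hours. Include AST and LDH with ALT, and if possible count Kupffer cells by flow cytometry at 12 hours. Build the definitive comparison around two bleeds, provisionally at 12 and 48–72 hours, and do not call either vector well tolerated on the strength of only one.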